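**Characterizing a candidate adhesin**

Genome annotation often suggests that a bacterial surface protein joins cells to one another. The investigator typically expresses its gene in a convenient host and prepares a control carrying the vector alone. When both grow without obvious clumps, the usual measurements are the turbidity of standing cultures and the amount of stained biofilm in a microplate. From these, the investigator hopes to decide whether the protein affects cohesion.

Turbidity falls quickly when free cells find each other and sink as aggregates, while stain accumulates where cells have colonized a surface. Neither event tests how firmly crowded cells resist separation. A protein may fail both tests and still strengthen a packed mass.

To detect this, impose contact by centrifugation. Pellet 5 mL of late-exponential culture, diluted to OD600 0.5, in a 15 mL tube at 3,200 × g for 5 minutes at 4 °C. The essential precaution is to preserve the pellet under its own liquid, as resuspension destroys the contacts being tested. Roll all tubes at 33 rpm at room temperature, sampling the top repeatedly over two hours.

Summarize each of at least three independent experiments as AUC = Σ (tᵢ₊₁ − tᵢ) × (ODᵢ + ODᵢ₊₁)/2, and compare strains by ANOVA with Tukey's test. A lower AUC indicates slower dispersal, although altered packing or adhesion to the tube may contribute. How often standing cultures conceal cohesion is unknown, and each new host requires checking that control pellets disperse progressively.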